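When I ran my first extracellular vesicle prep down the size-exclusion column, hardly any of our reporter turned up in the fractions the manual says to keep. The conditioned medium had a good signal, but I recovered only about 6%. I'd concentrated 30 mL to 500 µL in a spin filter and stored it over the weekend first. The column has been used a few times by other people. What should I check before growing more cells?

First find out which step lost the signal. My best bet is that much of your reporter was never in vesicles, in which case 6% could be a fair EV yield. Assay whatever you kept of the medium, filter flow-through, concentrate and all fractions, with detergent and in matched buffer. Multiply each reading by its total volume, diluting the concentrate to keep it in range.

- If the signal is in the late fractions, it's mostly free reporter eluting with soluble protein. Signal in the filter flow-through means the same. Harvest from healthy cells to limit leakage, and use the EV-associated signal as your baseline.
- If it was missing before the column, suspect sticking to the filter, which is common with a 60-fold concentration. Use regenerated cellulose with a 100 kDa cutoff, avoid spinning it dry, and rinse the membrane to recover material. A detergent rinse of the old filter may reveal the loss.
- If the concentrate has faded since you made it, storage is the likely cause. A weekend at 4 °C is usually tolerable for EVs, but reporters can decay and freezing can aggregate vesicles. Use low-binding tubes and run the column the same day.
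- If the peak is just outside the recommended window, check how you counted the void volume and whether 500 µL suits that column.
- If the signal went in and never came out, suspect a fouled column. Look for cracks or slow flow, clean it as the manual directs, or borrow a new one.

If you kept only the EV fractions, any leftover conditioned medium will do for a test. Clear it at 2,000 g, load 500 µL unconcentrated, and collect 0.5 mL fractions through a full column volume, provided the signal tolerates dilution. Alternatively, spin some at 100,000 g for 90 minutes. If only a similar few percent pellets, your prep was probably fine.

Next time, save 20 µL at every step.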